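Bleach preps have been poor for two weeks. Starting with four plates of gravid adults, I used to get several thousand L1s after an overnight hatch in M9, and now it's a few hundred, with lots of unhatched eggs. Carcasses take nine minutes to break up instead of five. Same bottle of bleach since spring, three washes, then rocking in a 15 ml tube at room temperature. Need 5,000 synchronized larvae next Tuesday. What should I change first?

Replace the bleach first. Hypochlorite decays in storage, and your slower carcass breakup fits that well. The eggs are then spending nine minutes in alkaline solution, which probably explains why so many fail to hatch. Buy plain, unscented bleach without thickeners, and make fresh NaOH too if yours is old.

For the next prep, I would do this:

- Wash the adults until the liquid is clear, and leave them in 3.5 ml of water. Add 1 ml of 5 to 6% bleach (about 0.7 ml of 8.25%) and 0.5 ml of 5 M NaOH, mixed just before use.
- Shake or vortex every minute, and watch under the dissecting scope from three minutes. Stop when most adults have broken open, usually at four to six minutes, without waiting for every fragment to dissolve.
- Fill the tube with M9 immediately and spin at about 1,000 g for 30 to 60 seconds, since the damage continues during the spin. Wash three or four times.
- Rock overnight in 5 to 7 ml of M9, leaving plenty of air, at no more than about 10 eggs per microliter.

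Do a trial now, and put about 100 washed eggs on a seeded plate while the rest hatch in the tube. Good hatching in both means you have fixed it. Poor hatching in both points to bleach damage, so shorten the exposure and add a wash. Hatching only on the plate points to the M9, aeration or room temperature, so use fresh buffer and a small flask at 20°C.

For Tuesday, set up eight plates to be well fed and full of young gravid adults on Monday. Bleach them in two separate tubes so that one mistake cannot cost you everything, and count aliquots to aim for at least 10,000 eggs. If the trial goes well, bleach a backup batch over the weekend, provided your experiment tolerates a longer L1 arrest.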